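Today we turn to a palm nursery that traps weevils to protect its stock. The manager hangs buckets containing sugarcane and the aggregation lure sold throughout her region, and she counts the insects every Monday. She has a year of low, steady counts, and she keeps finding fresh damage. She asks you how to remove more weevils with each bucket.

Build candidate baits from what her own weevils emit, and include one that leaves out the textbook compound. Simply buying more of the same lure assumes that it matches her population, yet pheromones can vary geographically within a species.

Remember the spruce beetle. Frontalin appears in its standard lures, so it looks indispensable. In New Brunswick, however, you can expect several times the catch from MCOL, seudenol and spruce terpenes alone, a blend reflecting local production. Support for that is geographically narrow, and it doesn't prove frontalin repels anything. Her weevils need their own test.

So collect and identify their volatiles. Put the matching blend, its reduced version and the commercial product in about ten randomized blocks, with widely spaced buckets and equal sugarcane. Total the catch by species and sex, and count natural enemies. Fit a Poisson model with lure fixed and block random, check overdispersion, then run a likelihood ratio test and Tukey comparisons. The pair differing by one compound tells her whether that compound earns its place.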